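If you work on enzymes that burst bacteria, you naturally assume that a suspension which stays cloudy contains a dead enzyme. But a weakened variant can do little for an hour and then clear the tube rapidly. Stop when the normal enzyme finishes, and you never see it.

Inhibitor chemists have similar trouble. Some compounds silence an enzyme in minutes but need hours to do so permanently, probably because the bond forms well after binding. Dilute early, activity returns, and you call the compound reversible. Both times, something fast has set the deadline for something slow.

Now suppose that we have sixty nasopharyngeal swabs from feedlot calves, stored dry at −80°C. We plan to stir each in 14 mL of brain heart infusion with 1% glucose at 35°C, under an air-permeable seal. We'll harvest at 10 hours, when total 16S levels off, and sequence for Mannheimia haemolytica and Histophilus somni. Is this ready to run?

Ask who chose that stopping time. The majority did, because a total mostly reports its largest contributors, and a minority can still be climbing beneath a flat line. Total growth is our normal enzyme, and H. somni may be our lagging variant. We would get few reads and blame the broth, since the textbook says that this organism needs CO₂ and supplements.

Yet H. somni can increase from frozen swabs in this very broth, possibly helped by swab material or its neighbours. It peaks at about 14 hours, long after M. haemolytica levels off at 8, so our plan could cost us severalfold in reads.

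Those timings rest on few animals, so run known-positive and known-negative swabs first. Pellet 1 mL at the start, then every two hours from 8 to at least 16. Run species-specific qPCR, and plot each species with positives and negatives kept apart. Then harvest your sixty when both targets are jointly highest, expecting about 14 hours.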